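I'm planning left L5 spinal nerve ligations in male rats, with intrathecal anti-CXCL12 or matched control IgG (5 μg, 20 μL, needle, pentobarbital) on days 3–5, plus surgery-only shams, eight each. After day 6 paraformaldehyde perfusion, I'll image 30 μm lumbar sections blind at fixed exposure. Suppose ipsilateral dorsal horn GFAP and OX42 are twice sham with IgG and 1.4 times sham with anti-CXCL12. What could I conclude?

Let's follow what goes into each rat. Both ligated groups receive three rounds of pentobarbital, three punctures, the same fluid volume and 15 μg of foreign IgG in total, while the shams receive none of these. Needles can irritate tissue and IgG can engage microglial Fc receptors, so some of the doubling could be procedural. We would expect that share to be modest beside ligation, and three days is short for an antibody response against the IgG. Crucially, the ligated groups share these exposures. To create the whole difference, control IgG would need to add 0.6 of the sham signal more than its matched counterpart does, which is unlikely.

Next we consider what else is in the vials. Azide or endotoxin could affect glia, but would have to differ substantially between preparations. Properly matched, preservative-free antibodies make that unlikely, and general irritation should also show contralaterally.

Finally, we follow the tissue through staining. OX42 is a mouse antibody, so an anti-mouse secondary could detect injected IgG if that is also from mouse. This would add background in both injected groups, rather than readily lowering two cellular markers in one, and a secondary-only section would reveal it. Fixation, section thickness and exposure are shared.

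We can conclude that anti-CXCL12 on days 3–5 reduces ipsilateral astrocyte and microglial marker staining at day 6 by about 30% relative to control IgG, or roughly 60% of the excess over uninjected shams. This supports a contribution of CXCL12 to early glial reactivity after ligation, without establishing direct action on glia or pain relief.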